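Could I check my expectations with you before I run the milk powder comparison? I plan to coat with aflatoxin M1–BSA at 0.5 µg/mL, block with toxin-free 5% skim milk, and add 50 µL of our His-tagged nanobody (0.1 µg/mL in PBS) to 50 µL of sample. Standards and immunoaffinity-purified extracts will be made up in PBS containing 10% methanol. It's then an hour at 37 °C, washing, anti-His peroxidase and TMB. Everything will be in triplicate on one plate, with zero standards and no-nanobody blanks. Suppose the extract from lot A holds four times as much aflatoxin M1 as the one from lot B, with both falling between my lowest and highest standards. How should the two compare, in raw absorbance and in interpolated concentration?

Besides dissolving the toxin, your methanol contacts the nanobody and could weaken its binding. However, mixing equal volumes brings it down to 5%, which these generally robust proteins usually tolerate well. Standards and extracts contain the same amount, so a modest curve shift calibrates out. It would have to nearly abolish binding or competition to spoil the comparison, which is unlikely and would be obvious in your standards.

The milk block also does more than cover plastic, since casein can bind some aflatoxin M1. Only a thin film remains after washing, however, and standards and samples meet the same surface. It is toxin-free, and immunoaffinity purification removes most of the lots' own milk protein, so I would expect little differential effect.

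Your expectation for a competitive assay should hold. More free toxin leaves less nanobody on the coating, so lot A will give the lower absorbance, and both lots will lie below the zero standard and above the no-nanobody blank. The absorbances need not differ fourfold, because the response is sigmoidal against log concentration. Interpolated from a four-parameter logistic fit, A should come out at about four times B, with the best precision when both lie on the steep part of the curve.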